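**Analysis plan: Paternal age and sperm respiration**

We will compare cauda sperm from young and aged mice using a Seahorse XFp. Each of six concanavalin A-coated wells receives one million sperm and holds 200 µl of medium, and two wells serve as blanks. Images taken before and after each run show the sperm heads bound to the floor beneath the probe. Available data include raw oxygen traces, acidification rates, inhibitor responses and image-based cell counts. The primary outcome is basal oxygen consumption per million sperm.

Rates will be divided by the full number of attached sperm in each well. A chamber-volume correction is needed when sperm swim throughout the medium, because the temporary 2 µl measuring chamber then contains only 1% of them. Here the cells are bound to the floor of that chamber and remain there throughout the run. The usual load and whole-well normalization therefore apply.

1. We will subtract the blank-well background and inspect raw oxygen traces for recovery between readings. Wells with failed injections or incomplete recovery will be excluded before age labels are revealed.
2. We will omit the first two cycles, which tend to be unstable, and average cycles three to six. Any baseline drift will be reported.
3. Basal respiration will be the baseline oxygen consumption minus the rate remaining after rotenone and antimycin A at 1 µM each.
4. Basal glycolysis will be estimated as baseline acidification minus the rate remaining after 50 mM 2-deoxyglucose. This will be a secondary outcome, interpreted with the understanding that respiratory CO₂ also acidifies the medium.
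5. We will estimate the attached population by multiplying sperm per unit area in the post-run images by the floor area. This allows for cells lost during plating.
6. We will calculate rate per million sperm = corrected well rate × 10⁶ / attached sperm count.
7. Replicate wells will be averaged for each male. We will report the difference between age groups with a 95% confidence interval, treating the male as the experimental unit and accounting for plate.

No factor for the ratio of well volume to chamber volume will enter the calculation. Applying one to these bound cells would overstate their rates about 100-fold.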